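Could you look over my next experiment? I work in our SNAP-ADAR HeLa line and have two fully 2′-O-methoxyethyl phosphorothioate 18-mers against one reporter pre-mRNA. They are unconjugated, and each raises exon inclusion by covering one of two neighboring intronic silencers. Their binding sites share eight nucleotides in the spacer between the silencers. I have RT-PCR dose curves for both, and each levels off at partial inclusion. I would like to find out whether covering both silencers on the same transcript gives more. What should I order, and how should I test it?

Redesign the oligos so that both silencers can be covered at once.

Redesigning around an overlap is often wasted work with short SNAP-ADAR editing guides. They appear to bind briefly and leave a lasting base change, so two of them can use the same stretch in turn. Your oligos work by covering a silencer, and that protection ends when they leave. Both would have to remain on the pre-mRNA while the splicing decision is made, and the eight shared nucleotides can pair with only one at a time. The editor in your cells has no part in this.

1. Shift the binding sites outward until they no longer overlap, keeping each silencer covered. Leave a small gap if the sequence permits. If there is too little room, order one longer oligo covering both silencers.
2. Check that the candidates avoid the splice sites, branch point and known enhancers, and that they do not pair with each other.
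3. Run a new dose curve for each candidate. Moving an oligo by a few bases can change its activity considerably.
4. Transfect the best non-overlapping pair together. Alongside it, test each member topped up to the same total dose with a non-targeting oligo of matching chemistry, and test that control alone. Use the same comparison for a longer oligo.
5. Harvest at your established time and run RT-PCR within its quantitative range. Calculate inclusion as included/(included + skipped), using molar amounts of the products.
6. Repeat in independent transfections and check viability, since toxicity can itself alter splicing.

If the pair exceeds the plateau of either member, that supports a benefit from masking both silencers. Delivering your original oligos on different days would not solve the problem, because the first leaves no lasting mark on an unspliced transcript.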